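Dear colleague,

A bottle of methane-producing microbes fed hexadecane made with heavy carbon can lag weeks behind its twin on ordinary hexadecane. Nobody knows why. Harvest both on the customary date, and the first may hold too little labelled DNA to identify its degraders.

Likewise, an altered bacteria-bursting enzyme may leave a suspension cloudy for an hour, then clear it. A run sized for the normal enzyme declares it inactive. In each case, the quicker example sets the deadline, and delay passes for failure.

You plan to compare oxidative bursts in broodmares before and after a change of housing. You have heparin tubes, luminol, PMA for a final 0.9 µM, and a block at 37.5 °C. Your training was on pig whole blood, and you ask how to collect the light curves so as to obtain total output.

Pig blood, peaking at 10–15 minutes, is your ordinary bottle, and the mares are the latecomers. Half an hour would capture only their rise, understating output and making any slowing look like suppression.

Horse blood under these conditions peaks near 50–60 minutes. The reason is unknown, and I claim no shared mechanism with those examples. Fortunately, reading a tube doesn't use it up as harvesting does a bottle, so you can simply keep watching. Read every 5 minutes for at least 90, pilot a few mares, and go longer if their light hasn't begun to fall.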